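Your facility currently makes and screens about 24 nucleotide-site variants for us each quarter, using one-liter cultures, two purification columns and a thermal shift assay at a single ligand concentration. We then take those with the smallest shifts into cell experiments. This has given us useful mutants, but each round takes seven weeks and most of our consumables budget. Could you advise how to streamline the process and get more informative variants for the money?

I'd move to small parallel preps and reserve full purification for a few finalists. I'd also change the selection rule, because a small shift at one concentration can mean weak binding, damaged protein or copurified nucleotide, as well as true loss of binding.

1. Design about 12 variants using conservation and a ligand-bound structure or homolog. Favor direct contacts, mixing alanines with charge reversals or bulky substitutions. Removing phosphate contacts alone may leave some binding, so include a few that also remove base recognition, and let the titrations show which works for your site.
2. Grow 5 to 10 mL autoinduction cultures at 18 to 20 °C, purify in one step on affinity beads, and desalt. Include wild type and a known nonbinder, and use 50 mL for poor expressers.
3. Melt each protein without ligand, at about 2 to 5 µM. Prioritize clean transitions within roughly 5 °C of wild type, and check A260/A280 for carried-over nucleotide.
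4. Titrate those in duplicate at six to eight concentrations, up to about 100 times the wild-type Kd, keeping free magnesium constant.
5. Fully purify the best three or four, check them by gel filtration, and measure affinity by ITC. Take both a nonbinder and a weakened binder into cells, since graded phenotypes strengthen the argument.

Three to four weeks is a reasonable target. Pilot this on six existing variants first, to confirm that one-step preps reproduce their behavior. If the melts are poor and labeled nucleotide is available, DRaCALA on lysates avoids purification, provided binding is reasonably tight and you check soluble expression.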